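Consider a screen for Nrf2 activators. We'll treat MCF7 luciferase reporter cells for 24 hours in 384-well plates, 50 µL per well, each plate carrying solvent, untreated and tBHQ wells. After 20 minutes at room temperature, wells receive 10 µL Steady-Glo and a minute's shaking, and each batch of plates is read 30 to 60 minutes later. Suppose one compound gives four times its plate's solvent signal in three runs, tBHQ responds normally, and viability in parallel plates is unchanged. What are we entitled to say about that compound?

Glow luciferase assays were designed for mammalian cells in culture medium, and rely on adequate lysis, sufficient substrate and slowly decaying light. An MCF7 monolayer fits that design. The signal does fade, but Steady-Glo normally has a half-life of hours, so a 30-minute spread would cost roughly 10% or less. Moreover, each compound is compared with solvent wells on its own plate, read within minutes, so differences across the batch cancel. Drift cannot plausibly create a fourfold increase.

Adding 10 µL to 50 µL is well below the usual equal volume and could reduce lysis or brightness. However, all wells share that ratio, and the normal tBHQ response shows that induction is detectable. A compound would have to quadruple enzyme release without affecting viability to mimic this result, which is unlikely.

The method also assumes that luciferase abundance follows transcription. Some compounds bind and stabilise the enzyme, raising the signal without acting on the response element. Such effects are usually smaller than fourfold, although they can reach it, and nothing given points to that behaviour here. In a responsive Nrf2 reporter line, real induction is the likelier explanation, but the light alone does not prove the mechanism.

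The compound can be called a reproducible hit that raises Nrf2 reporter activity about fourfold at the tested concentration after 24 hours, without detectable loss of viability. It is a probable pathway activator and merits follow-up. Establishing it as an Nrf2 activator would take a negative constitutive luciferase counterscreen and induction of an endogenous target, such as NQO1, that is lost on Nrf2 knockdown.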